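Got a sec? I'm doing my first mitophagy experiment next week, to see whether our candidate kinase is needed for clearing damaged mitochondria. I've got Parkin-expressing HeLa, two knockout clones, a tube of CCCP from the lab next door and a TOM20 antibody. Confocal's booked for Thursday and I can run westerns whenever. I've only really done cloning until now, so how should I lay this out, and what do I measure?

I'd compare the parental cells with both knockout clones in a CCCP time course, using loss of mitochondrial proteins on westerns as the main readout and imaging as support. Treat with 10 µM CCCP for 0, 2, 8 and 24 hours, with a matched DMSO control. Add a 24 hour condition with CCCP plus 100 nM bafilomycin A1, which should reduce any loss that depends on lysosomes.

Get one more antibody, against a matrix or inner membrane protein such as HSP60 or COX II. Parkin also sends TOM20 to the proteasome, so it can disappear without mitophagy. Blot for both markers, Parkin, your kinase and actin. Check Parkin levels first, because a clone that expresses less will look defective for the wrong reason.

On Monday, treat a spare well of parental cells overnight to test the borrowed CCCP, looking for substantial TOM20 loss by western. On Tuesday, seed coverslips and six-well plates to reach about 60% confluence by Wednesday morning, when you start the 24 hour treatment. On Thursday, fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton X-100, block, and stain for HSP60, Parkin and DNA. Staining takes about four hours, so shift everything a day earlier if your slot is in the morning.

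In parental cells, expect Parkin on mitochondria by 2 hours and many cells with little mitochondrial signal by 24. Keep microscope settings identical and score at least 100 Parkin-positive cells per condition, blinded, for recruitment and clearance. Failed recruitment suggests your kinase acts early, while normal recruitment with retained mitochondria points to a later step.

If CCCP kills too many cells, switch to 10 µM oligomycin plus 4 µM antimycin A, and add 10 to 20 µM Q-VD-OPh to block apoptosis. Try that pair later even if the knockouts look normal, since CCCP also acts outside mitochondria and one compound isn't enough to rule your kinase out. A defect in both clones across three independent experiments is good evidence, and rescue with the wild-type kinase but not a kinase-dead version would make it convincing.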